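This method builds tissue priors for segmenting healthy adult T1 brain scans with FSL FAST. Initializing FAST with standard MNI priors gives worse gray and white matter overlap with manual labels than using no priors. Cohort priors averaged from those MNI-seeded segmentations do better, but fall short of priors averaged from prior-free segmentations.

Some of the error from MNI seeding survives averaging and passes into later segmentations. Age mismatch also lowers accuracy when priors stay active in the final classification, but it probably does not fully explain the MNI penalty. The MNI maps might be inherently biased, or the trouble might lie in their registration or in differing tissue definitions.

Build age-matched priors from prior-free segmentations:

1. Group scans into five- or ten-year age bands, which perform similarly.
2. Segment each extracted, bias-corrected brain without priors, keeping the partial volume maps.
3. Average each tissue's maps within each band. One way is to scale scans so that pure gray matter averages 100, align them rigidly and average them into a template. Refine it by repeated nonlinear registration and averaging, using ANTS at 50×0×0 iterations, then 50×50×0, then 50×50×50 until the root mean square difference between successive templates levels off. Warp the maps with the final transforms and average them.
4. Register the matching priors to each participant and resegment, supplying the priors with `-A` and the transform with `-a`. Keep them active in the final classification with `-P`, since age matching brings no clear benefit at initialization alone.

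Expect better whole-brain overlap than with MNI initialization for both tissues. Compared with no priors, gray matter improves but white matter shows no clear gain, so prior-free FAST suffices when only white matter counts. This holds from the early twenties to about 70, most firmly under 40.

For adults over about 70, diseased brains, cerebrospinal fluid, regional measures or other software, skip MNI seeding where that is easy, but check before a costly rebuild. Segment about ten scans spanning your age range with your current priors, no priors and published age-matched prior-free averages kept active, and keep your pipeline if the differences are negligible beside the effect you study. Otherwise, choose by comparing each tissue with manual labels, using signed volume difference and Dice overlap, 2|A∩B|/(|A|+|B|), where A and B are the automatic and manual masks.

For healthy adults in FAST, default to age-matched priors built from prior-free segmentations, and keep them active throughout.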